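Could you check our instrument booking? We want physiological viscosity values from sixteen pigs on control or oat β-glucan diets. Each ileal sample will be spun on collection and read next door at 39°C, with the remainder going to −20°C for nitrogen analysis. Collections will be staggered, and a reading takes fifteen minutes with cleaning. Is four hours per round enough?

Your mention of a freezer made me trace the order of events, since routine temperature steps can strip an activity from an otherwise sound sample. Heating a digest of the milk protein lactoferrin to stop its enzyme, for instance, can remove much of its antibacterial power. Frozen digesta can similarly lose nearly all sign of β-glucan thickening. Every sample and control then needs reading before and after 10 minutes at 80°C, which would double your booking.

However, that requires freezing to come before viscometry, and only your leftovers are frozen. Fresh, unheated supernatant is the preferred material for physiological values.

Sixteen readings take four hours, so book that plus your normal setup time. Space collections fifteen minutes apart, and read each sample at the same shear rate.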